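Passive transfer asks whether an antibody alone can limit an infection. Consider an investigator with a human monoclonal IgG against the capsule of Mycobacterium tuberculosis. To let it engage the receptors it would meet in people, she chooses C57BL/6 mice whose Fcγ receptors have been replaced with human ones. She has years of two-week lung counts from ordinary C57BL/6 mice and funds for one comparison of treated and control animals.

A harvest date must suit the mouse line in which it is used. Protection is measured as a fall from the control burden, so anything that lowers the controls can narrow the measurable range. In FcγR-humanized mice, untreated lung burdens may lag behind those of wild-type animals at two weeks, with the gap largely closing by four. The reason is unknown.

The investigator should therefore collect lungs at about three weeks. To sustain exposure, she can give 50 μg of antibody intraperitoneally on the day before infection and repeat it ten days after infection. The experiment then ends ahead of the mouse response to human IgG, which typically emerges in the fourth or fifth week. Before interpreting the counts, she should confirm that her expected reduction would have left the treated animals above the detection limit.

This timing rests on a small body of evidence with the Erdman strain. With more resources, she could test it by following untreated mice of both lines from a single aerosol run through weeks two, three and four.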